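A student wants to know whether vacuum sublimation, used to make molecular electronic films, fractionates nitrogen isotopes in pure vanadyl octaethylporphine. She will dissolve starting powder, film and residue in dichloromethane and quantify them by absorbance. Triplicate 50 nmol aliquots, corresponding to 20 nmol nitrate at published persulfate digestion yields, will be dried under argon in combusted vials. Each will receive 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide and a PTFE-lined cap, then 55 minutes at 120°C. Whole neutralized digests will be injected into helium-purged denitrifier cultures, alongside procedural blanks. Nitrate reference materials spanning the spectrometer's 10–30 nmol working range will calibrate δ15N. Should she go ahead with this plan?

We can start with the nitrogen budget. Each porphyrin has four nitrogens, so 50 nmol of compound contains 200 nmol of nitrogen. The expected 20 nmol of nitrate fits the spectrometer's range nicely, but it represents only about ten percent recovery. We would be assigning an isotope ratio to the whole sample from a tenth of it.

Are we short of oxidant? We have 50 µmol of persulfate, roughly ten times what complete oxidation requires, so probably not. Nor are we short of base, since decomposing that persulfate uses only a fifth of the hydroxide. So do we know that her recovery will be ten percent at all? She has not measured it, and a published yield belongs to the recipe that produced it. Poor wetting could keep conversion low, but anything above fifteen percent would push a whole digest past her 30 nmol limit.

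The arithmetic cannot tell us which happens. That has been tested experimentally: in 0.5 M hydroxide, persulfate converts dried vanadyl octaethylporphine almost completely, with no pretreatment. Poor yields are associated with a less alkaline recipe, although the mechanism is unsettled. The evidence covers only pure material, but that is what she has. The main risk is therefore about 200 nmol of nitrate per vial, ten times her target, rather than an unrepresentative fraction.

She should keep the digestion, reduce each aliquot to about 5 nmol, and first confirm near-complete recovery by measuring nitrate in spare digests of powder, film and residue.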